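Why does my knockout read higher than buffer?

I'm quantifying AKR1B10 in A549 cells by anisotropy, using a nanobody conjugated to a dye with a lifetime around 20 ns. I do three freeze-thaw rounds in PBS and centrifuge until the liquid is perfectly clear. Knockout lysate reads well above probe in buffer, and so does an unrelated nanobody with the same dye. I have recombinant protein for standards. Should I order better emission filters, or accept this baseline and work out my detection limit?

Try a nuclease before doing either. Your spin removed debris, but the clear liquid still holds DNA and RNA. Long nucleic acids thicken a solution and may bind cationic dyes, and either effect can make unbound nanobody tumble as though it had caught something. A 20 ns dye is very sensitive to this. In theory, a 50% longer rotational correlation time uses up about a quarter of the window for a 15 kDa probe and a 50 kDa target.

Remake your lysates, including the knockout, as follows.

1. Use 50 million cells per mL of PBS containing 0.01% Triton X-100, EDTA-free protease inhibitors and 5 mM MgCl2, which the enzyme needs. Keep your three freeze-thaw rounds.
2. Add Benzonase or an equivalent that attacks both DNA and RNA, and give it 90 minutes at 37 °C. Incubate one portion without enzyme.
3. Centrifuge for 20 minutes at 20,000 × g and 4 °C. Mix supernatant with probe, wait 10 minutes and read.
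4. Compare your unrelated nanobody in buffer, treated lysate and the no-enzyme portion. Use more enzyme or time until the reading stops falling. Blot to make sure AKR1B10 is still whole and soluble, and try a colder digest if it isn't.
5. If you're still above buffer, read lysate without probe to look for scatter and autofluorescence, then investigate nonspecific sticking. Only what persists is your floor.
6. Subtract a parallel unrelated-nanobody reading from each measurement. This handles leftover offset, but without digestion it would leave you with a compressed range.
7. Spike subsaturating standards into digested knockout lysate, and top up wells with that lysate so all contain the same total amount.
8. Take 3.3 times the standard deviation of digested knockout blanks and divide by the calibration slope. That is your detection limit.

Nobody can promise how far your baseline will drop, and the viscosity explanation isn't established. Measure the drop and call it nuclease-sensitive background.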